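A fine tube implanted in a narcoleptic mouse's brainstem lets researchers deliver drugs against its sudden collapses. Yet the implant and a drug-free infusion can together nearly abolish those episodes, possibly through stress. Even an excellent drug then has almost nothing left to prevent.

The difficulty reaches well beyond mice. Whenever a control procedure does some of the treatment's work, the comparison reveals only the remainder.

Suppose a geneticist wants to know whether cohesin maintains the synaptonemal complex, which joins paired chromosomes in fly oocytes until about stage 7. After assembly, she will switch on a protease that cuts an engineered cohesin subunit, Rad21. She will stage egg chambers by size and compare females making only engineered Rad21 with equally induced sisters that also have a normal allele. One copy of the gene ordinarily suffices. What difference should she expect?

Like the infused mice, the sisters undergo a procedure that could move the outcome unaided, though by a quite different mechanism. They build with both kinds of Rad21, and one kind is then severed in place. If each attachment depends on several intact cohesins, an unproven idea, their complexes could fail early too. Should the test females finish disassembly at stage 3 and the sisters at stage 5, she would report two stages for an effect of four.

Tolerating a missing allele does not guarantee tolerating the destruction of its product, and she could lose about half her effect. Experience varies between laboratories, so she should check by scoring the induced sisters as a partial-loss group. For negative controls she needs siblings of each Rad21 genotype that lack the protease, with about 30 ovarioles, or strings of egg chambers, scored per group.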